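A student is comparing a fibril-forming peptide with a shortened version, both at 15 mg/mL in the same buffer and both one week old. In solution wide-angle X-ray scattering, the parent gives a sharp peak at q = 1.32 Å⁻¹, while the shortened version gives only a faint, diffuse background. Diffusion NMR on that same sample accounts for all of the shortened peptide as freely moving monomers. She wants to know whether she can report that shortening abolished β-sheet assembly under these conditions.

Begin with how a peak arises. Waves scattered from planes a distance d apart differ in phase by qd, so they first reinforce when qd = 2π. Hence d = 2π/q, and the parent's peak corresponds to 4.76 Å, the spacing of β-strands.

The total amplitude, however, sums contributions from the whole lattice. A peak therefore needs both a repeating assembly and an arrangement in which those contributions add up. It follows that a peak can vanish in two ways: the assembly is gone, or it has repacked. In the second case, β-sheet fibrils can lack the strand reflection, sometimes showing a peak near 6 Å that may represent sheet stacking. Such a sample needs infrared spectroscopy and imaging before it is classified.

That second route requires assembled material. Here, diffusion NMR finds all of the shortened peptide as monomers, so there is no lattice whose packing could hide a reflection. The featureless curve is just what free chains should give.

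The ordinary reading is correct. She should report that the shortened peptide does not form β-sheet assemblies at this concentration and age in this buffer.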